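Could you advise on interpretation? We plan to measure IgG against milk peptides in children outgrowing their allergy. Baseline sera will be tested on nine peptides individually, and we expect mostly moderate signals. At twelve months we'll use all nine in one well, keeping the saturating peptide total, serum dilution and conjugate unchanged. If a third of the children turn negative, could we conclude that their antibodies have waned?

Between visits, your peptides go from having a surface each to sharing one. Things that draw on the same limited resource often look weaker together. In frog eggs, one potassium channel subunit works well alone but is almost masked when a second is supplied equally. The cause there is unknown, but it shows how poorly solo tests can predict a combination.

A child who recognises one peptide will meet it on only a ninth of your coating. Unchanged antibodies could then look like waning ones, so that result wouldn't establish your conclusion.

In infection serology, pooled peptides typically give less signal than the serum's best peptide, even with antigen to spare, probably because antibodies lose their two-armed hold. Strong peptides mostly stay positive, while moderate ones can drop out. Labs' findings on small pools conflict, and for milk peptides this remains a suspicion.

Run the baseline sera both ways, side by side. Subtract each serum's no-peptide background, and give the pool its own cutoff from negative sera. Any child positive separately but negative in the pool has been lost to the format. If that happens, use separate wells at both visits.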